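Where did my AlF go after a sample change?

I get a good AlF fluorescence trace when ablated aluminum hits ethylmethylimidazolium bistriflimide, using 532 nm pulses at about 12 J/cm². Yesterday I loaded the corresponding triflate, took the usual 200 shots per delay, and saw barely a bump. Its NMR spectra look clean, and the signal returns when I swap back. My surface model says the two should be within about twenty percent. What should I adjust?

Adjust your expected signal first. Triflate normally makes around an order of magnitude less AlF than bistriflimide, however alike their exposed CF₃ groups look. Each anion needs its own measured response; tetrafluoroborate, for instance, looks poor in surface models yet keeps up with bistriflimide.

Provisionally assume a ratio of r = 0.07. Matching the reference's signal-to-noise takes 200/r shots, about 3,000, if signal shot noise limits you, or 200/r², about 40,000, if background does. That ratio is not established across setups, so alternate both liquids near 42 J/cm² and substitute your own.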